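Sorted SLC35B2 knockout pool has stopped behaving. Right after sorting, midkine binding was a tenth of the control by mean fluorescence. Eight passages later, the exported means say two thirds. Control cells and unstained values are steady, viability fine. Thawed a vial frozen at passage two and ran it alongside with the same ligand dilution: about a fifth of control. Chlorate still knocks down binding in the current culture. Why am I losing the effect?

Most likely, cells with working SLC35B2 are overtaking the pool. Sorting lets through some unedited, heterozygous or in-frame cells, and a modest growth advantage does the rest. Your early vial fits that drift, and the chlorate response shows that the recovered binding still needs sulfation.

Overlay the histograms from your existing files, since means hide the distinction:

1. A growing bright peak beside a negative one indicates outgrowth. Re-sort the dimmest cells from passage two and isolate clones.
2. A single peak creeping upwards suggests partly functional alleles or compensation, perhaps through SLC35B3. Retarget with two guides, or check SLC35B3 expression if the cells prove to be true nulls.

To confirm, sequence the target site in early and late cells and compare with the control using ICE or TIDE. Rising wild-type or in-frame alleles would support outgrowth. Staining with 10E4 gives an independent check on heparan sulfate.

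For the next attempt, keep two or three clones with frameshifts in every allele, bank them early and confirm rescue with SLC35B2 cDNA. If the line clones poorly, sort twice and use it within two or three passages, tracking the percentage of midkine-positive cells each run.

Freeze more of the passage two culture now, as it may already be drifting.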